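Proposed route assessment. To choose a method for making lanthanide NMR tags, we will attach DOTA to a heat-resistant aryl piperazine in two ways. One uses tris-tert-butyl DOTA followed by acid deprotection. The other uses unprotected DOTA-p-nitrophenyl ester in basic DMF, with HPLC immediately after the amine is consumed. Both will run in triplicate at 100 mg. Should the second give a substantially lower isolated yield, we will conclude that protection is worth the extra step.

Reviewer's comment. The comparison assumes that both routes are finished when they reach the column. If one still holds product in an unfinished but recoverable state, its yield reflects the stopping point as much as the chemistry. Replication won't remove that bias.

The direct route is exposed to this. For unknown reasons, its conjugate can bear one to three additional p-nitrophenyl groups on the chelator, which are not expected with the protected reagent. Immediate HPLC would discard these forms and tilt the result towards protection. The size of the penalty isn't known, so it could decide the comparison.

Please add an LC-MS search for amine + 386.18 + 121.02n, with n up to 3, to every direct coupling. Where adducts appear, specify stirring at 70 °C for about 3 hours, before any concentration or acidification, to convert them into the desired conjugate. Verify that they have disappeared and that the product peak has grown, then purify and use that yield in the comparison.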